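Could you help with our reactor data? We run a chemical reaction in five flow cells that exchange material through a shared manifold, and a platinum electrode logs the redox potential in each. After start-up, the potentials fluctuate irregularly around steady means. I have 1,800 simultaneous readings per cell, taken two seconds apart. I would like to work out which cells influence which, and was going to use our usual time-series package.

Your package probably uses linear autoregression, whereas reaction kinetics can make one cell respond nonlinearly to another. Even a couple of such couplings can produce a crowded, false network, with errors among cells that have no part in them. I would therefore build two maps.

For the first, fit a multivariate autoregression with its order set by the Bayesian information criterion. Transform the coefficient matrices into A(f) = I − Σ_m A_m exp(−2πifm/fs), with fs = 0.5 Hz. The partial directed coherence (PDC) from cell j to cell i is |A_ij(f)|²/Σ_k|A_kj(f)|². Compare each link with 100 or more phase-randomised surrogates. Spurious links can survive this, possibly because the model borrows other cells as stand-ins for nonlinear inputs, and shuffling breaks those relationships just as it breaks real ones.

For the second, use partial mutual information on mixed embedding (PMIME), with lags reaching your slowest plausible transfer time. Taking each cell in turn, add whichever past reading contributes most conditional mutual information about its future, estimated by nearest neighbours. Repeat until the improvement is insignificant. Writing I for mutual information, a driver scores I(future; its chosen lags | other chosen lags)/I(future; all chosen lags). Draw an arrow for any score above zero.

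Now lay the maps side by side. If PDC has many more arrows and a very different pattern, suspect nonlinearity and trust none of its map. PMIME is the better choice for nonlinear or chaotic chemistry. However, it can itself cause the disagreement if influence travels only in certain frequency bands. PDC copes better there provided coupling is linear. If it is both band-limited and nonlinear, report the question as unresolved.

Experience elsewhere is mixed, so test this for your reactor. Generate about 100 realisations each of known linear, quadratic and band-limited networks, matching your record length and spectra. Count detections for every possible arrow. Nonexistent ones should turn up no more often than roughly your significance level.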